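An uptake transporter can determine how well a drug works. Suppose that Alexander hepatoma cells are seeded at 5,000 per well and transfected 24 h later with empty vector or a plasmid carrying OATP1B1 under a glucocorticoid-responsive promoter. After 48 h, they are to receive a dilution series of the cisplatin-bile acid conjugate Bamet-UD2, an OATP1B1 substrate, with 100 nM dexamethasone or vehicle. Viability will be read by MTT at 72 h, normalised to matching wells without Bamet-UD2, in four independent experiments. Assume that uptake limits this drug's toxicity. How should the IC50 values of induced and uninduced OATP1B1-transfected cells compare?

The induced cells should have the lower IC50. Dexamethasone activates the glucocorticoid receptor, which drives the promoter and puts more OATP1B1 in the plasma membrane. Because uptake limits toxicity, a lower concentration of Bamet-UD2 in the medium will then deliver enough platinum to damage DNA and halve the MTT signal. Induction takes roughly hours to a day, leaving much of the 72 h exposure for the extra uptake to act.

Could dexamethasone lower the IC50 simply by making the cells more vulnerable? It would have to sensitise them to Bamet-UD2 independently of the transporter, and there is little reason to expect that at 100 nM. Glucocorticoids tend, if anything, to protect carcinoma cells from platinum drugs. Any effect of the steroid alone on growth or MTT reduction is divided out by normalising to matching wells without Bamet-UD2. The empty-vector cells also receive dexamethasone or vehicle, so a direct change in drug sensitivity would be visible in that pair.

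The expected pattern is therefore a leftward shift of the dose-response curve in induced OATP1B1 cells, with little change between the two empty-vector groups. Uninduced OATP1B1 cells should lie near the empty-vector cells, or somewhat below them in IC50 if the promoter has basal activity. The size of the shift will depend on the strength of induction and the fraction of cells transfected, and is best expressed as the ratio of uninduced to induced IC50 across the four experiments.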